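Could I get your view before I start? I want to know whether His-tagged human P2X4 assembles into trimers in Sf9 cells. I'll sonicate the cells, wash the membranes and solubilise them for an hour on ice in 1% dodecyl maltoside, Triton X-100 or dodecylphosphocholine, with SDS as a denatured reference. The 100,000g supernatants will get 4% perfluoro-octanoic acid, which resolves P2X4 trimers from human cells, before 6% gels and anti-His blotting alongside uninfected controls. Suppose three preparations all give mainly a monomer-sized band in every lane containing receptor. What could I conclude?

I first wonder whether my handling could dismantle a trimer. Perfluoro-octanoic acid can dissociate membrane complexes, but it preserves this receptor's trimers from human cells, so it would need to act very differently on the Sf9 product. That is possible if insect lipids or glycans leave the receptor less stable, though this would itself be a meaningful defect.

What about extraction? Dodecylphosphocholine can be harsh, and Triton strips lipids, but an hour in cold dodecyl maltoside is gentle and generally suits P2X receptors. Cooled sonication mainly fragments membranes. Near-complete dissociation of sound trimers in all three detergents seems unlikely, provided I don't heat or reduce the samples.

The spin also removes aggregates and unextracted receptor, so my blot describes only the soluble pool. Checking the pellet would show how representative that is.

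I would conclude that the extractable human P2X4 from these Sf9 cells is mostly not in stable trimers, most likely because it folds or assembles poorly, making this an unpromising source of trimeric receptor. That leaves room for a minor or fragile trimer population in the membrane. I'd run human-cell P2X4 alongside to confirm the gel's performance, and crosslink before solubilisation if that distinction matters.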